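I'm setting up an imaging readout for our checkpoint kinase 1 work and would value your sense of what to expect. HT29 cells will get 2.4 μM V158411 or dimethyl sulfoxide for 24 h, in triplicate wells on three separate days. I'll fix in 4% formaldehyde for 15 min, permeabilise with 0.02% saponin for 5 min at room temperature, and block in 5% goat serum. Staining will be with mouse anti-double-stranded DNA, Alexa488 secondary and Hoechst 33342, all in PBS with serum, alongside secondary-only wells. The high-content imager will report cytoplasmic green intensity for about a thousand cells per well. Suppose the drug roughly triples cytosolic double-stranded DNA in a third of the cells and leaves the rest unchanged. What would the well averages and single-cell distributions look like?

After 24 hours of Chk1 inhibition, the cells are fixed, which holds cytosolic DNA among crosslinked proteins. Some badly damaged cells may detach, but they would have to make up much of the responding third to erase the effect.

Saponin next meets the cholesterol-rich plasma membrane. If it also opened the nucleus, abundant nuclear DNA could spill signal into the cytoplasmic mask. The nuclear envelope contains little cholesterol, however, so five minutes at 0.02% should largely spare it. Occasional mitotic or ruptured cells will be conspicuously bright and can be identified against Hoechst.

The antibodies then arrive without saponin, whose permeabilisation can reverse on washing. Access would have to close almost completely to hide the response. Fixed cells cannot actively repair their membranes and are likely to retain useful access, although staining may be weaker. A pilot well stained for a cytosolic protein would confirm entry, and saponin can be kept in the antibody buffers if entry is poor.

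The expected background-subtracted well mean is therefore two thirds at baseline plus one third at three times baseline, or about 1.7 times vehicle. Any mitochondrial or nonspecific primary staining will pull that ratio down somewhat. Vehicle cells should form one right-skewed peak. Treated wells should retain about two thirds of their cells in that peak, with the rest forming a shoulder or second peak at up to threefold intensity. The median will move much less than the mean, so the fraction above a vehicle-defined threshold is worth reporting too.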